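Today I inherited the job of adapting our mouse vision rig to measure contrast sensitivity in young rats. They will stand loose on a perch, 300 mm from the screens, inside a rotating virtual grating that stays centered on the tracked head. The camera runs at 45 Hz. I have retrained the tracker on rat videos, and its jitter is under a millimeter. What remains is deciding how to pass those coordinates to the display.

With so little jitter, I am tempted to send them straight through. But the rat will see every correction as stripes widening on one side. If that happens abruptly, it may look like something rushing closer. The rat ducks, my software moves the grating again, and I have built an oscillator. Poor following could then pass for poor contrast sensitivity.

So I want lag on purpose. I will use c[t] = (p[t] + ... + p[t−29])/30, where p is head position and c is the center, spanning about 0.7 seconds. Rotation and the head angles used for scoring will bypass it. A speed-adaptive filter would be wrong, because it relaxes exactly when the animal lunges.

The reaction is known only anecdotally from mice, and rats may differ. My videos cannot respond to the display, so I need live rats, with head and center traces logged together. I will extend the window gradually until I see no runs of shift, jerk and shift, then freeze it for all groups.

Trailing by 15 mm would alter spatial frequency by up to about 15/300, or 5%, until the rat settles. I can accept that.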